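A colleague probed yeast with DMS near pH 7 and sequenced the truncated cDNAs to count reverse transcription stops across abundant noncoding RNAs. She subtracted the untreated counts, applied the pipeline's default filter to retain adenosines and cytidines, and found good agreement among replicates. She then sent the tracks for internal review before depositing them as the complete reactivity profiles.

Restore reproducible G and U stops as a separate track before depositing. As on a gel, reactive uridines may be pseudouridines, which sequencing calls U. The filter belongs only on folding input.

Compare those positions with known modifications, then test them before offering structural explanations, because the supporting evidence is slim and differs among laboratories. React unprobed, denatured RNA with the carbodiimide CMCT, reverse ordinary adducts in carbonate (pH 10.4, 37 °C, four hours), and count stops against a CMCT-free library. Uridines positive with both chemicals are probably accessible pseudouridines.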